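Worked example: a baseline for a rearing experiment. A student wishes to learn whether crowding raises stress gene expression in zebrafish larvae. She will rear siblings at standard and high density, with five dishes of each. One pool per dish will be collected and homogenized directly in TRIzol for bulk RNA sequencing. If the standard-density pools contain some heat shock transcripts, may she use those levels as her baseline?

Heat shock transcripts make a doubtful baseline when the sample has been digested alive. Dissociating larvae at 37°C turns on stress genes. Dissociating them on ice reduces new RNA synthesis, but heat shock genes are still transcribed, and the procedure is the probable trigger. Such suspensions must be compared with immediately homogenized tissue before their stress transcripts are read as native.

Here the samples are themselves immediate homogenates. Homogenization in TRIzol lyses cells and denatures their enzymes, ending transcription. There is no period of live digestion in which a dissociation response could develop, and so nothing for a dissociation control to detect.

The standard analysis applies. The student should collect both groups promptly and in the same manner, balance them across extraction and library batches, normalize the counts, and test for differential expression with the dish as the unit of replication. She should accept the heat shock transcripts in the standard-density pools as present at collection, and use those levels as her baseline.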